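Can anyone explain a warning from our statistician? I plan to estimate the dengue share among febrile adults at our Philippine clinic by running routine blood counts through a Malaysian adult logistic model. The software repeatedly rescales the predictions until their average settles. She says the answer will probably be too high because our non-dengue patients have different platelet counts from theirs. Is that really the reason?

That explanation is possible but unproven, and sampling noise or a poorly calibrated original model could also be responsible. The overestimate itself is real. Your routine, expectation-maximisation, typically exceeds true dengue prevalence by about a fifth of its value when these models move within Southeast Asia. A plain average of predictions has less bias, but can still be far off for your clinic.

Use confirmed diagnoses. If you can't test everyone, start with consecutive eligible patients regardless of score. About 100 give ±10 percentage points, and 400 give ±5. Report the positive fraction with its margin.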